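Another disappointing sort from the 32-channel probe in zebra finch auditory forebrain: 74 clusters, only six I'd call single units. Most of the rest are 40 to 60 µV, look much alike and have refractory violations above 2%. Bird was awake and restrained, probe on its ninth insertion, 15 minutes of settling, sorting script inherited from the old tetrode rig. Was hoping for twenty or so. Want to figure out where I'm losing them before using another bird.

I'd suspect the tetrode script first, and you can test that without another bird. Wrong geometry or groups of four channels can split and merge neurons. Those similar 40 to 60 µV clusters are probably background multiunit activity.

Scroll through a minute of data, high-passed at 300 Hz and median referenced, with channels in depth order. If spikes above about 100 µV are plentiful, you're losing them in sorting. Verify the channel map, gain and sampling rate, then run Kilosort or MountainSort and curate in Phy.

Next, plot spike depth and amplitude against time. Sliding or fading units indicate drift, which is plausible after only 15 minutes. Try sorting the steadiest stretch. Next time, insert at 1 to 2 µm per second, cover with agar or silicone, check the head fixation and wait 30 to 45 minutes.

If spikes are small throughout, suspect the probe. Soak it in 1% Tergazyme if the manufacturer allows, rinse well, and compare impedances with the originals. Replace it if they stay high or the sites remain noisy.

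Play songs while choosing your depth, since many cells there barely fire in silence. Ten to twenty clean units would be a respectable yield.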